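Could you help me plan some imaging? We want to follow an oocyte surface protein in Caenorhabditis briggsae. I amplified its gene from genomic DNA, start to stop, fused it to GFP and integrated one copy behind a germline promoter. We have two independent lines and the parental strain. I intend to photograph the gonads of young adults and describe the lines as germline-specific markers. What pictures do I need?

Gonad pictures alone could earn these lines a label they do not deserve. Your insert includes native introns, which can hold enhancers for other tissues. In C. elegans, a single-copy germline construct can also be expressed in the intestine, possibly through intronic sites for GATA factors. That explanation is unproven, and you will need to check your species directly.

1. List every native segment retained, and scan both intron strands for GATA sites. Chance gives about 2Lp hits, for total intron length L and match probability p per position, so treat hits as leads.

2. Most importantly, photograph entire animals, adding an exposure long enough for dim tissues.

3. Image age-matched parental worms identically. Gut granules autofluoresce, so subtract the parental mean intestinal intensity and compare the remainder with the spread among those controls.

An excess confined to the GFP channel and present in both lines is probably real. If you find one and need a strictly germline marker, rebuild from cDNA with synthetic introns and repeat the imaging.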